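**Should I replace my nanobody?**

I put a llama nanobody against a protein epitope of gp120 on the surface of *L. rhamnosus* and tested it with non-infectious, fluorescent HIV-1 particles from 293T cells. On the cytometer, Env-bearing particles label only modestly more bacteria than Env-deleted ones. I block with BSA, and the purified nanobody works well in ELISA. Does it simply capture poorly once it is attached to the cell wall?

Keep it for now, because your negative control may be hiding good capture. Env-deleted particles can cling to lactobacilli more readily than particles with Env. They carry glycoproteins from the 293T cells, which probably engage bacterial lectins, and extra BSA will not compete for those sites.

Dissolve methyl-α-D-mannopyranoside at 9.7 mg/mL (50 mM) in PBS with 2% BSA. Normalize your two stocks by p24, and put each on display and empty-vector bacteria, using 3 × 10⁷ cells per tube. Run a parallel set without sugar. After 4–5 hours at 4°C, wash, fix in 4% formaldehyde and acquire.

If this is the explanation, Env-deleted labeling should sink around fivefold, while Env-bearing labeling of your display strain stays about the same. The approach has not been tested widely, so let your parallel set decide, and titrate the sugar if background lingers.

Judge the nanobody by how far the display strain exceeds the empty-vector strain with Env-bearing particles. That control remains necessary, since sugar can nudge it upward. Report the two Env-deleted values as well.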